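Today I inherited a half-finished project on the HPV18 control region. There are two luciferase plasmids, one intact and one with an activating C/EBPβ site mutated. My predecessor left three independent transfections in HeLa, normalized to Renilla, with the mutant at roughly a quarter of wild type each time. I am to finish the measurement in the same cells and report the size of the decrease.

A site mutation registers only when the host activates through that site. In C33A, such mutants can match wild type, possibly for lack of BRM and BRG1, even though overexpressed C/EBPβ stimulates the promoter. Reports vary, so the host always deserves a check. Mine is HeLa, and the repeated drop already provides that check. I will carry on as usual, setting replication from the pilot scatter, averaging log2(mutant/wild type) across independent transfections, and converting the mean and its confidence interval to a fold change.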